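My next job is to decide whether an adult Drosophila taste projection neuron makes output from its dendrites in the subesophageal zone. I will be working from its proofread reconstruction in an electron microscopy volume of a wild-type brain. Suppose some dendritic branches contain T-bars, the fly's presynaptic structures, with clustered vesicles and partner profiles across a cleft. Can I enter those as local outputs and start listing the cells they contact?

This cell type and region ring a bell. In adult flies carrying the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP reporters, the green output marker shows up in the subesophageal zone under different taste projection neuron drivers, whichever end of the neuron lies there. If that fluorescence were my evidence, I would need brains without Gal4, and then membrane labeling and a second release-site marker, before claiming dendritic output.

But I will be looking at electron micrographs of a wild-type animal. It has no reporter and no driver, so no explanation for the green staining could affect what I see. The release structures sit within the membrane of the reconstructed cell, and I can identify them directly.

Ordinary synapse annotation is therefore what the job needs. I will mark each T-bar with its vesicles and cleft, record its position on the dendrite, and follow the opposing profiles to their parent neurons. I will enter the sites as local outputs and build the partner list from them.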